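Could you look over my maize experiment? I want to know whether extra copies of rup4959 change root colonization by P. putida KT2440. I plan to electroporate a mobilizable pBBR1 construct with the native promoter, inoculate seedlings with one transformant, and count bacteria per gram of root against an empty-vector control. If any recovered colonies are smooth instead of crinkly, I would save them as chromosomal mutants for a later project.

Build the inoculum by triparental mating with your E. coli donor and a pRK600 helper. Some such plasmids reportedly turn up rearranged in KT2440 after electroporation but not conjugation, and root counts wouldn't reveal that. Sequence the inoculum's plasmid before planting.

Sequence it in smooth root isolates too, since a disabled rup4959 also removes crinkling. Cure those isolates by unselected growth, confirm loss, and mate in fresh plasmid. Score at least 50 exconjugants on selective LB after 48 hours at 30°C. Save as chromosomal candidates the isolates that remain smooth with an intact replacement.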